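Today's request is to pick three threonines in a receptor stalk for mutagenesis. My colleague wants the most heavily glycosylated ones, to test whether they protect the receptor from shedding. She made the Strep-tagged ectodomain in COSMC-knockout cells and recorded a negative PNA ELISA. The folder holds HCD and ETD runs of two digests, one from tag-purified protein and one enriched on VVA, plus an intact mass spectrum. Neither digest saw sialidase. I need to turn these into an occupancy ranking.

Occupancy is the signal from all forms glycosylated at a site divided by the signal from all forms covering it. My ranking therefore depends on finding every form. If I count only Tn, a threonine carrying some core 1 could look less occupied than it is, and close rankings could flip.

First, I need to consider the genotype. COSMC encodes a chaperone, and C1GALT1, which encodes the synthase, is untouched. I expect mainly Tn, but a small amount of core 1 could show up by MS despite the blank ELISA.

Second, I will work from the tag-purified digest, because VVA selects for Tn. Any further enrichment should use Jacalin, which captures both structures.

Third, and most important, my initial search will include HexNAc (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da) as variable modifications of serine and threonine. They must be allowed together, with a cap high enough to occupy every site on a peptide.

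Fourth, since sialic acids were left on, I will extract m/z 274.092 and 292.103. If either appears, I will add sialylated forms at +291.0954 Da per NeuAc.

Fifth, I will check core 1 candidates for m/z 366.140 and a precursor 162.0528 Da beyond the matching all-Tn peptide. ETD has to establish position, since core 1 plus a separate Tn has the mass of one galactosylated core 3. Unlocalized assignments stay ambiguous.

Sixth, I will scan the peptide and intact spectra for leftover hexose increments. Then I can rank the sites, treating near ties as ties because glycoforms ionize unequally.

Reports of residual core 1 are inconsistent, its level is not established, and folding without COSMC is only a proposed explanation. I will compare rankings with and without the validated forms to see whether it matters here. If her shedding assay needs a background with no core 1, she should use a C1GALT1 knockout and confirm its product.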